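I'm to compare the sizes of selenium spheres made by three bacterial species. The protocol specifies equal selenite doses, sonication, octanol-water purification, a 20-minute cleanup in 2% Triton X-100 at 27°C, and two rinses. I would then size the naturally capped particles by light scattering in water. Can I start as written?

I'd be reporting a native property after treating the surface that maintains it. However little a cleanup removes, it may disturb just what stops particles from sticking. Light scattering would then size the clusters, and I might name the most detergent-sensitive product as the largest that the bacteria make.

Triton's mild reputation is no protection. It strips less of the lipid-rich cap than boiling 10% SDS but can produce more aggregation. SDS gives unexplained, contradictory size results, so I can't simply substitute it. Nor do all labs see the same pattern, which means checking each species.

I'll keep untreated portions from three batches per species. Against these I'll compare diameter, polydispersity and electron micrographs, and separately cap lipid, protein and carbohydrate, since steady size wouldn't prove an intact cap. The species ranking will come from the untreated portions.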